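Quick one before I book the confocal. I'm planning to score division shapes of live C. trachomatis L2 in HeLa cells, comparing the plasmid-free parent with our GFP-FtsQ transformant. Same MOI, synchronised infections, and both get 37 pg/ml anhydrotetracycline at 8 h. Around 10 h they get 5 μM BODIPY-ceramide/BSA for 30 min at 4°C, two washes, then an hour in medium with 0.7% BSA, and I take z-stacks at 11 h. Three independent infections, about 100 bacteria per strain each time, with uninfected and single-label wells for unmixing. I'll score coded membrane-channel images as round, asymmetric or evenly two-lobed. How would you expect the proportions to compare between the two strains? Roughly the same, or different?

The score depends on where fluorescent lipid outlines the bacteria. Ceramide is converted to sphingomyelin in the host Golgi and delivered to the chlamydial membranes, while the albumin chase removes much of the surface background. That route does not require the plasmid, so both strains should be outlined similarly.

The extra signal in the transformant is GFP-FtsQ. If it leaked into the membrane channel, a bright patch at the division site could resemble a bud or obscure a neck, even with no real change in shape. With red BODIPY TR, separation is easy. Green BODIPY FL overlaps GFP closely and needs proper spectral acquisition, but the single-label wells address this directly: the GFP-only transformant should be essentially blank in the unmixed membrane channel. A small residue from a weakly induced protein is unlikely to reclassify many well-outlined cells.

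The other concern is that the treatments could disturb division. The lipid and cold step are brief and shared by both strains, so they would have to affect one selectively to create a difference. Excess tagged FtsQ is specific to the transformant and could interfere with the division machinery. However, 37 pg/ml anhydrotetracycline is only about 0.08 nM, a very low inducing dose and far below antibacterial levels, and it acts for just three hours with native FtsQ still present. A substantial block seems unlikely, and would tend to show as enlarged cells or an accumulation of one shape class. Lacking the plasmid mainly affects glycogen accumulation and virulence, with little expected effect on the first division in HeLa cells.

The proportions of round, asymmetric and evenly two-lobed bacteria should be roughly the same in the two strains. Differences of around ten percentage points within a single infection could arise from sampling 100 bacteria each. The confocal can be booked as planned.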